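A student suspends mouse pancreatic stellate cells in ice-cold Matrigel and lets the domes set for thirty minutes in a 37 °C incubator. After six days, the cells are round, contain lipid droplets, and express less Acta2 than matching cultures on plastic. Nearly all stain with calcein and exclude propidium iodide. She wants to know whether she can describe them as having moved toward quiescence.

Round stellate cells can be either resting or dying, and shape alone cannot tell these apart.

Question 1. When should the embedding step be suspected of killing them?

Suspect it when a gel is cured through radicals, as GelMA is with LAP and 405 nm light. That pairing can be lethal even at low doses. In such work, two hours in 5 mM N-acetylcysteine, washed away before harvest, improves survival.

Question 2. Does that concern apply to these domes?

It does not. They set by warming, which makes the matrix proteins assemble without a photoinitiator or curing light. There is no burst of radicals to guard against, so she should keep her protocol and add no antioxidant step.

Question 3. What may she conclude?

She can make the usual interpretation. The stain shows that the cells are alive, while lipid storage and reduced Acta2 support a shift toward quiescence. She should report those observations together and confirm them in independent cell preparations.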